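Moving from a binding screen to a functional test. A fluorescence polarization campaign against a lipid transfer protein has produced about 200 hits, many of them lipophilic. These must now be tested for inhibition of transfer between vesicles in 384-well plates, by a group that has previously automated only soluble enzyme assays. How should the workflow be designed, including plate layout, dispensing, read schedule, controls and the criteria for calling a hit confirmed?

Run all 200 hits as kinetic dose responses in a FRET transfer assay, with a matched protein-free counterscreen. If the protein accepts a labeled lipid, use 100 nm donors containing 2% NBD-lipid and 2% rhodamine-PE, and follow NBD dequenching on transfer to unlabeled acceptors. For sterols, use DHE with dansyl-PE acceptors. Start near 10 µM donor and 50 µM acceptor lipid, keeping these fixed because membranes soak up lipophilic compounds. Omit the detergent customary in enzyme assays and flush it from all lines, since it disrupts vesicles.

Use black nonbinding plates and 40 µL reactions. Reserve two columns on each side for alternating DMSO and protein-free controls, plus a reference inhibitor if available. That leaves room for 40 compounds at eight threefold dilutions from 30 µM, or five plates per replicate. Dispense compounds acoustically or by pin tool, matching DMSO at 1% or less. Add protein with acceptors, incubate for 15 minutes, then start with donors from a bulk dispenser beside the reader.

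Transfer has no convenient stop reagent, so start one plate at a time. Titrate protein to a half-time of about ten minutes, and read every minute for 40 minutes. If the reader cannot keep up, run partial plates. Fit initial rates, subtract spontaneous transfer and normalize to DMSO. Before screening, require Z′ above 0.5 and no positional drift on a control plate.

Use the protein-free plates and starting fluorescence to flag quenching, autofluorescence and probe release. Test survivors against an unrelated transfer protein, and check for vesicle aggregation by light scattering and membrane damage by calcein leakage.

Call a hit confirmed when it gives dose-dependent inhibition exceeding 50%, IC50s within threefold on two days with independent vesicles, clean counterscreens and the same activity from fresh powder. Treat Hill slopes above two with suspicion. Retest strong binders that appear inactive at lower lipid before discarding them, and rank by lipophilic efficiency as well as potency.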